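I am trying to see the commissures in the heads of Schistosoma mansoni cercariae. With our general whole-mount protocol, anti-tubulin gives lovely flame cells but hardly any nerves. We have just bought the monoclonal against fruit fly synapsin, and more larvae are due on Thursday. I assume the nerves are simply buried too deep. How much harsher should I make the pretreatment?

Neural labeling in cercariae is more easily lost to protease than flame cell labeling is. If your protocol includes Proteinase K, even briefly, your missing nerves may reflect destroyed epitopes, and extra digestion would compromise the synapsin stain too.

On Thursday, omit the enzyme entirely. Give the larvae 2 hours in 4% formaldehyde, rinse them, and treat them with 1% SDS in PBS for 20 minutes. Then rinse, block and add your new antibody. To check the explanation, run one aliquot your old way and compare the commissures.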